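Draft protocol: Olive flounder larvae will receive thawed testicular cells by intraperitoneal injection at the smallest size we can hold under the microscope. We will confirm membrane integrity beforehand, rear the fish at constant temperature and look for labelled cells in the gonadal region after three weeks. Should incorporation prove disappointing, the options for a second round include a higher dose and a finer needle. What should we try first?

Comments: Both fallbacks alter the delivery while leaving the recipient at the same early point in development. If a tissue takes up cells during only a short part of its growth, better delivery outside that period may achieve little. You could exhaust your donor material on adjustments while the real limit is the age of the flounder.

I suspect this because Senegalese sole do best when injected as metamorphosis begins, near day 10 at 22 °C. Waiting until then more than doubles incorporation over the youngest larvae, probably because the gonad is briefly receptive, and waiting much longer loses the gain. Flounder could peak elsewhere, so vary the stage first.

1. Leave the dose and needle unchanged, and obtain several spawns.
2. Stage the larvae daily, and inject batches at your original size, at first eye migration and after settlement.
3. Rear uninjected siblings beside each batch.
4. Count positives among the larvae examined three weeks after injection, and record survival separately.
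5. Adopt the stage that does consistently best before adjusting anything else.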